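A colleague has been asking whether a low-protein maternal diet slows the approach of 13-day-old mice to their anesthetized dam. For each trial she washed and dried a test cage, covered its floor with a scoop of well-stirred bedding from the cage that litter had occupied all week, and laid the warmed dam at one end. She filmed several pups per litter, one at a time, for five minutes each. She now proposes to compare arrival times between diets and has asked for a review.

Arrival time reflects attraction to the mother only if a pup is willing to move in the test cage. On entirely clean bedding, most mice of this age may freeze, probably because the surroundings are unfamiliar, and the mother's scent alone does not prevent it. Latencies then collect at the cutoff, where they can hide a group difference or make fear resemble weak attachment.

That condition is absent from these trials. Although the cage was washed, its floor was covered with the litter's own used bedding, so each pup had a familiar smell underfoot from the start. Stirring the bedding also made it unlikely that one patch would draw pups away from the dam. There is no reason to change the floor or repeat the recordings.

She should carry out the comparison she proposed. Any pup that did not arrive should remain in the analysis, censored at five minutes, and the model should account for litter because the diet was given to the mothers. Immobility should be reported separately, as in any approach test.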